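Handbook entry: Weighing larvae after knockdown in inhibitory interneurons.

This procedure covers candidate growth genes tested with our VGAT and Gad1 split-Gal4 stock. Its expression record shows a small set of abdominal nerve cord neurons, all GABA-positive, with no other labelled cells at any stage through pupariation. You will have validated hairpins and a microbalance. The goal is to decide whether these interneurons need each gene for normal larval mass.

1. Use the stock as supplied, because it labels no brain cells. Broad VGAT-Gal4 and Gad1-Gal4 lines cover different, partly GABA-positive populations, and the former includes the brain's insulin-producing cells. Matching weights from those lines call for testing and subtracting these cells, even with normal insulin signalling, but this stock already excludes them.
2. Rear knockdowns and parental controls at equal density, because crowding reduces growth.
3. Weigh staged larvae by sex, because effects may differ.
4. Attribute reproducible deficits to the labelled GABAergic interneurons, since expression is confined to them.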